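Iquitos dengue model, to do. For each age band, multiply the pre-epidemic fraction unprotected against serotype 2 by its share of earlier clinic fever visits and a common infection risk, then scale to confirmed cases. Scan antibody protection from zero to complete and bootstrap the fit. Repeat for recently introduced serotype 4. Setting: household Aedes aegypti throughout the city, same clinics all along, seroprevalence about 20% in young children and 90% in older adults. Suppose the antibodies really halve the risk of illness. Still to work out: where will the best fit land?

The model gets its information from the age distribution of cases. For protection p, the unprotected fraction in a band is 1 minus p times its seroprevalence. The share of earlier fever visits accounts for the band's size and its tendency to attend the clinics. Scaling to confirmed cases cancels the common infection risk, so only the shape across ages determines p.

The seroprevalence gradient gives good leverage. With no protection, older adults and young children contribute equally relative to their fever visits. With half protection, their unprotected fractions are 0.55 and 0.90, a ratio of about 0.61. With complete protection, they are 0.10 and 0.80, a ratio of about 0.13.

Could infection risk vary enough with age to mislead the fit? Lower exposure in adults would pass for extra protection, and higher exposure would hide some. But Aedes aegypti bites in and around homes throughout this city, and all ages share those homes, so large differences are unlikely. If adult exposure were 10% lower or higher than children's, a rough calculation from these two bands gives a fitted protection of 57% or 43%. Making half protection look like none would require about 1.6 times the exposure in adults, and making it look complete would require about a fifth. Household transmission gives no reason to expect either. The planned serotype 4 fit also provides a check, since that virus shares the vector and clinics but has little age-accumulated immunity, so a strong exposure gradient would show up as a mismatch in its case ages.

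The best fit for serotype 2 should land near 50% protection, with a bootstrap interval whose width depends mainly on the number of confirmed cases. Cases will skew younger than the earlier fever visits, but there will be far more among older adults than complete protection would allow.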